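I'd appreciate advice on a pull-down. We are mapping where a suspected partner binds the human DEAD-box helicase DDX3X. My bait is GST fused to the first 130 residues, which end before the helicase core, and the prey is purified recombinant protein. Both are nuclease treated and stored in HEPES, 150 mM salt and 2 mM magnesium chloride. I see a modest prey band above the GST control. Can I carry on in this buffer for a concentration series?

Yes, keep your buffer. Replacing magnesium with EDTA is worth trying when an intact helicase might shed its partners through ATP turnover. Your construct stops before the core, so it has no ATPase cycle to stall. Hold the amount of immobilized bait constant, add increasing concentrations of prey, and incubate for an hour in the cold. Wash every tube identically and include GST alone at each concentration. Subtract that background, normalize to recovered bait, and repeat independently. Reproducible, concentration-dependent binding would support a contact within this segment.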